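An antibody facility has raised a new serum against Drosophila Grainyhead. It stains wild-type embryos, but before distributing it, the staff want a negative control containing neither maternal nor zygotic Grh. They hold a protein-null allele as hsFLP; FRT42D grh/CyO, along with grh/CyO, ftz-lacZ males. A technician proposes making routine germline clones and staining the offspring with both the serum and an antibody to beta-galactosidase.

**Question 1. Which chromosome should be placed opposite grh in the mothers, and why?**

The staff should use FRT42D ubi-GFP. The routine choice, the common 2R FRT ovoD chromosome, is lethal over grh alleles and would leave them without mothers. Its transgene is thought to interrupt grh, although the evidence is genetic and the site is unmapped. They can check by crossing the balanced stocks without heat shock and looking for the expected third of non-balancer adults. X-ray-induced recombination is a poor substitute because it is suspected of disturbing patterning.

**Question 2. How do they obtain the control embryos?**

They cross virgins of the hsFLP stock to FRT42D ubi-GFP males and expose the larvae to 37°C for one to two hours on two successive days. They then collect hsFLP/+; FRT42D grh/FRT42D ubi-GFP virgins and mate them to the heterozygous males, which must lack GFP.

After calibrating against fluorescent and nonfluorescent stocks, they hand-pick unfixed embryos with no GFP signal. Heterozygous germlines deposit GFP in all eggs, so these embryos come from homozygous mutant clones. Females that were never heat-shocked should produce essentially only green eggs.

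Usable embryos will be rare. A pilot supplies the fractions for this calculation: embryos to screen = embryos wanted ÷ (GFP-negative fraction × fraction recovered at the right stage).

**Question 3. If the serum stains a selected embryo that has no beta-galactosidase stripes, is it nonspecific?**

That does not follow. Half the selected embryos inherit the balancer and can make zygotic Grh, yet their ftz-lacZ may be undetectable without the maternal supply. Up to half the supposed nulls could therefore contain real antigen, and a good serum might be discarded.

The staff should check that about half of suitably aged embryos are striped. If the proportion is low, they must validate another marker or treat genotype as unknown. They should also compare matched stages, report the range of staining, and check for second-site effects using an independent maternal allele and fathers carrying a deficiency.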